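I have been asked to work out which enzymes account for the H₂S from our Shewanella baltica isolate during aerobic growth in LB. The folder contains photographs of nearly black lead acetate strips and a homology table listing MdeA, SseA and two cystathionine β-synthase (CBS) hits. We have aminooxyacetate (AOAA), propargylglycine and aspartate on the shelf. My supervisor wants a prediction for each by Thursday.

Matching inhibitors to nominal targets would have me write "paler" three times. But strips show what is made minus what is used, so I need each hit's reaction. Those CBS hits are probably CysK and CysM, which spend sulfide to make cysteine. Both depend on pyridoxal phosphate, which AOAA attacks. If the annotations agree and MdeA keeps running, my AOAA prediction is darker strips, even at a low dose in LB.

I expect much paler strips with propargylglycine if MdeA dominates, and little change with aspartate.

Those black controls would hide an increase. I will reduce the culture volume until 2% lead acetate strips remain unsaturated after about 20 hours. Then I will compare untreated cultures with 50 μM AOAA, 7.5 mM propargylglycine and 3 mM aspartate, normalize to density, and quantify with methylene blue. AOAA needs titrating because more could inhibit MdeA.

I am extrapolating from *S. oneidensis*, where the target is only inferred. I will therefore request a cysK deletion, looking for elevated H₂S that complementation reverses and AOAA barely increases.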